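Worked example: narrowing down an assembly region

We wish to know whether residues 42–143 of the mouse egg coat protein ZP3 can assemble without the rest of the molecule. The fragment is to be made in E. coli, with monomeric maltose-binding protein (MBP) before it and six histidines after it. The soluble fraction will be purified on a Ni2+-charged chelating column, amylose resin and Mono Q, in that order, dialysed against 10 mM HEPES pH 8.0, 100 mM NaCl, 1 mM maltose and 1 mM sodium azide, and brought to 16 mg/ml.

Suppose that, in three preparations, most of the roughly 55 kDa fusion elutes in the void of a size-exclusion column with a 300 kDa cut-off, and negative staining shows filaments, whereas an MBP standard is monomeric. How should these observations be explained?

My first thought is that leached nickel could bridge the histidine tags. To pull most of a roughly 0.3 mM protein into the void, though, it would need to persist at a sizeable fraction of that concentration after both amylose and Mono Q. That is unlikely, and bridging single tags should give small clusters rather than filaments.

I also wonder whether MBP is keeping a misfolded passenger soluble. This fragment has two disulfides, which form poorly in ordinary E. coli cytoplasm, so the strain and compartment matter. Void elution alone would therefore tell me little. Soluble MBP aggregates tend to be rounded or irregular, however, so filaments suggest ordered association, although they need not account for all the void material. The monomeric standard argues against MBP being responsible.

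I would explain the observations as self-assembly driven by residues 42–143, giving filaments of at least six or so subunits, probably many more, without the rest of ZP3. Whether they use the egg coat's native contacts is a separate question. Before claiming that, I would confirm the disulfide pairing and use non-reducing SDS-PAGE to check that the subunits associate noncovalently.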